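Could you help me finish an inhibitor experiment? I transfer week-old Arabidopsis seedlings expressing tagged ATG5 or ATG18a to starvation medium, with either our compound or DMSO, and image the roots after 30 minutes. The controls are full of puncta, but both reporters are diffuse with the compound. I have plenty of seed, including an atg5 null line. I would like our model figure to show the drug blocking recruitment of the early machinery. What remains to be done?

First find out whether those proteins have actually left the membranes. Molecules spread across many small, stalled structures can give a smooth image even while their membrane-bound amount rises. Failed expansion could therefore pass for failed recruitment.

1. Set up unstarved, starved plus DMSO, and starved plus compound seedlings. Use exactly the lines, dose and timing you imaged, and harvest roots.
2. Grind them in cold, detergent-free sucrose buffer. Remove debris with two 15-minute spins at 1,600 × g. Keep an aliquot as total lysate, then collect membranes at 137,000 × g for 20 minutes.
3. Probe total, soluble and pellet samples for several early proteins, including ATG18a and the ATG12–ATG5 conjugate. The totals reveal altered abundance or conjugation.
4. Verify separation using PIP2;7 for membranes and UGPase for soluble protein. Within each experiment, calculate relative association as (target/PIP2;7 in the treated pellet) ÷ (target/PIP2;7 in the DMSO pellet).
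5. Separately resolve ATG8 from ATG8–PE on a 13% gel containing 6 M urea. The lipidated band is the one missing from your atg5 null. Keep your 30-minute harvest, since later turnover lowers this band. A time course with and without concanamycin A helps distinguish production from degradation.

Your figure depends mostly on step 4. A value well below one with unchanged totals supports impaired recruitment or retention. A value near or above one with reduced ATG8–PE puts the likely block after membrane association and at or before lipidation. If both signals hold up, suspect an assembly defect that spares lipidation. That would not prove normal initiation, because Arabidopsis lipidates ATG8 without ATG13 or ATG9.

A crude pellet cannot establish phagophore localization, so stalled structures remain an inference. Test aggregation by flotation or detergent treatment, and location by immunoelectron microscopy. Finally, one inhibitor is thin evidence. Check root viability, confirm that the intended target is affected, and seek genetic confirmation.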